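Formate can already be present when digested cereal is mixed with stool bacteria, having somehow survived dialysis. A water control contains none of this carryover, so endpoint subtraction can make an acid that was consumed look produced.

Purified yeast complex I can similarly bring along varying amounts of a second NADH-consuming enzyme. Enzyme-free blanks miss it, and inactive mutants seem active. Both samples contribute something that their blanks lack.

Apply this to the following exercise.

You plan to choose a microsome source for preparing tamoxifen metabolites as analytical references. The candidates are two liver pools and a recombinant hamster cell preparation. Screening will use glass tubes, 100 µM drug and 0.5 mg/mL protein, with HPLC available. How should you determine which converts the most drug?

The solution starts by recognising that each candidate, like each digest or enzyme batch, brings its own background. Here that is drug lost without metabolism, and it could make an unproductive pool win.

For unknown reasons, this loss can differ by tens of percentage points between preparations, even in glass at equal protein. Another candidate's control can manufacture all the apparent conversion, so it cannot support even a shortlist. A starting sample, which rescues the fermentation, would miss losses developing during incubation. Run every candidate with and without NADPH for the same duration. Quantify products using authentic standards, and rank by 100 × summed background-corrected moles of metabolites / starting moles of parent, treating this as a lower bound.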